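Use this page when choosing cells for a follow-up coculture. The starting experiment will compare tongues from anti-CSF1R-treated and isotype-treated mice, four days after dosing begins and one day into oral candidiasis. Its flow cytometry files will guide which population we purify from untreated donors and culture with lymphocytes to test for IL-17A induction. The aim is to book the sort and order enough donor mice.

1. Budget donors for Langerin⁺ dendritic cells. Blockade depletes them here without clearly shrinking the Langerin⁻ macrophage-like pool, so sorting only macrophages could miss the relevant cell.
2. Compare absolute Langerin⁺, resident (Langerin⁻Ly6C⁻CCR2⁻) and recruited (Langerin⁻Ly6C⁺CCR2⁺) counts within live CD45⁺CD11c⁺MHCII⁺ cells against infected isotype controls. Pooled counts might conceal resident losses.
3. Check residents in uninfected mice with and without antibody too, because recruits can lose their markers.
4. Book a sort for Langerin⁺ cells, using EpCAM as the stand-in. If residents also fall, order donors for a separate resident coculture.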